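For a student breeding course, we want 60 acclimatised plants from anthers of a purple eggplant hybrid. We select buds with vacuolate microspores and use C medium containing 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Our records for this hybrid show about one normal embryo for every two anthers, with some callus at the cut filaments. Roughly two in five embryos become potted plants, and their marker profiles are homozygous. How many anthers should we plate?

Plate about 300 anthers on your present C medium, with some spare dishes for contamination and seasonal variation.

The number follows from two successive steps. Anthers produce normal embryos at an average rate of 0.5 each, and embryos become established plants with a probability of 0.4. Multiplying gives 0.2 plants per anther. The requirement is therefore 60/0.2 = 300 anthers, which should supply about 150 embryos along the way.

Scaling like this fails when a genotype makes only callus on 2,4-D and kinetin despite correct staging. The first factor is then near zero, and the sensible move is to try half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside before plating more. Your hybrid already gives normal embryos at a useful rate, so that reason to change is absent. The filament callus is somatic tissue and can simply be left out of the count.

Continue staging buds as before, and exclude albino or abnormal structures when updating the yield. Check the new plants by flow cytometry and markers as usual, since haploids will need doubling before they can set seed.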